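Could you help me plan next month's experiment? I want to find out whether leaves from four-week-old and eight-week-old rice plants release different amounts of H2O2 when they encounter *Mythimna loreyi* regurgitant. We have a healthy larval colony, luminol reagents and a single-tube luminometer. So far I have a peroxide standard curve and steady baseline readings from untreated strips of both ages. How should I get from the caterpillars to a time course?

Most people would pipette crude regurgitant straight onto the strips, but it suppresses luminol light even at 1:500, so both ages could look unresponsive while producing peroxide. Diluting further sacrifices elicitor activity. Heating or sterile filtration is unlikely to help, because the interference seems to come from small molecules. Build your plan around dialysis.

1. Feed late-instar larvae on rice for at least three days, then collect regurgitant. Save a little crude material.
2. Pellet debris at 14,000 × g for 10 minutes at 4°C, and note the supernatant volume.
3. **Dialyze the unheated supernatant with a 3.5 kDa cut-off membrane.** Use a large excess of cold water overnight, replacing it several times.
4. Recover the liquid inside the tubing, measure its volume, and store aliquots at −80°C.
5. Without leaves, set up water, crude regurgitant and dialyzed regurgitant at working strength, each with and without 2 µM H2O2. Read after five minutes. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). If the dialyzed material falls well short of one, dialyze longer and make your standards in that preparation.
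6. Treat rested strips at 1:100 final, first confirming on spare strips that the batch still elicits a response. The volume to add is (assay volume / 100) × (recovered volume / starting volume). If 500 µL swelled to 650 µL, a 1 mL assay would need 13 µL.
7. Sample before treatment and at about one, three and five hours, with water controls for each age. Convert light to H2O2 using your standards, subtract starting values, and compare each age's rise above its control.

The cut-off, dose and timing have worked in rice, whereas the spin, dialysis schedule, storage and swelling adjustment are sensible defaults. Your conclusions will concern the high-molecular-weight fraction, since fatty acid conjugates and short peptides may escape. The inhibitor remains unidentified, so repeat step 5 if you change diet, insect or detection format.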